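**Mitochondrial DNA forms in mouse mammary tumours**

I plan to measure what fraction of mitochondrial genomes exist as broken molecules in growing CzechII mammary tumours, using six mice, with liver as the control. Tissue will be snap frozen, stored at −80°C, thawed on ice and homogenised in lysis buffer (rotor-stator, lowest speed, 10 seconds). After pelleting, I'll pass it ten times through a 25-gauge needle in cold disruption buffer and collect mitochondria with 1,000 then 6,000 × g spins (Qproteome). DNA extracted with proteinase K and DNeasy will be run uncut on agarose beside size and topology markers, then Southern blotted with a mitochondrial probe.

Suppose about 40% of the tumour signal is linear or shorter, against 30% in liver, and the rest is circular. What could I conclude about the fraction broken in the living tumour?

Let's turn the percentages into breaks. One double-strand break linearises a 16 kb circle. If breaks fall randomly, 40% broken means roughly 0.5 per genome and 30% means 0.36, so our tissues differ by only about one break per 100 kb.

Now we set handling beside that. The brief homogenisation and needle passes probably do little to DNA packed inside mitochondria. But freezing damages membranes, admitting nucleases during thawing and fractionation, and tumour and liver differ in nuclease content and necrosis. Vortexing and silica columns then typically leave genomic DNA at roughly 30 to 50 kb. Small circles resist shear better, but even one break per 100 kb would cover our whole difference, and a few times that would cover all the broken signal. Liver cannot subtract damage that depends on the tissue.

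We may also lose broken genomes, because ruptured mitochondria pellet poorly and leak DNA, so 40% is not a strict ceiling.

We can therefore conclude only that 40% of the recovered signal is broken. The living fraction is probably lower, possibly much lower, and a tumour excess is unproven. To measure it, we should compare this workflow with fresh tissue lysed gently in agarose plugs with EDTA and proteinase K, adding a distinguishable circle of similar size at homogenisation to track processing damage.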